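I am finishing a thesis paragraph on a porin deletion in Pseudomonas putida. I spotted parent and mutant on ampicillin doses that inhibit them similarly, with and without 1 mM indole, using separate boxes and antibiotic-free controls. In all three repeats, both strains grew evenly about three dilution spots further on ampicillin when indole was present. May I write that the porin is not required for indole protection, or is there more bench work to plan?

You can write that now. Extra indole concentrations matter when a mutant appears unprotected, because the mutation may have moved its effective dose away from the one tested. Your deletion is reproducibly protected at 1 mM, so there is no missing response to explain.

Normalise each count to its antibiotic-free control, report the gain with indole for both strains, and give the doses and reading time. State that the porin is not required under these conditions. An indole series could not overturn that conclusion, so the plan needs no further plates.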